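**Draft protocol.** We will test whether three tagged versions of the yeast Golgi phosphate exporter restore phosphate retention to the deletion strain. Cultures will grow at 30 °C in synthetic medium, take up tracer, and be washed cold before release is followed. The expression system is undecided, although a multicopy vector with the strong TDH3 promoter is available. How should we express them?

**Comments.** The available vector would compare variants far above their natural level, where differences tend to vanish, plausibly because the machinery handling them is outnumbered. In transfected animal cells, a weak and a potent protein can give the same reporter signal, probably because both saturate it. Here, working and broken fusions could both give high efflux, and we might reject all three.

Overexpression raises phosphate release in yeast. With the plant counterpart it can rival deletion, even when growth is rescued and the signal is mainly in the Golgi, probably because a trace reaches the plasma membrane. Please add these steps.

1. Integrate each fusion as one copy under the native promoter, and check expression in two independent isolates.
2. Judge complementation in these, beside wild type and the deletion, dividing medium counts by medium plus cell counts.
3. Run any TDH3 constructs as a separate gain-of-function experiment, in wild type against empty vector, imaging with a plasma membrane marker.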